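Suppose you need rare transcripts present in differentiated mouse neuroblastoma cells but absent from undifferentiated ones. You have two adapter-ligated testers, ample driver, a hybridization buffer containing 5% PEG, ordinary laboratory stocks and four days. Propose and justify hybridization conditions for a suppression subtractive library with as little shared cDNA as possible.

Model answer: The request for maximum purity tempts us to prolong one step as far as possible. However, a process can pass its peak as unwanted effects accumulate. Prolonged warmth mainly adds aggregates to folded DNA origami, probably through sticking.

Here, a longer first hybridization subtracts better but consumes the single strands from which amplifiable, two-adapter hybrids later form. With PEG unchanged, exceeding roughly 18 hours can forfeit the entire library.

I would therefore pair a long first step with a more strongly driven second, since the benefit depends on both. Hybridize 10 ng of each tester with 60-fold driver at 68 °C for 45 hours. Combine without denaturing, raise PEG to 15% to restart annealing, and allow 24 hours before fill-in and nested PCR.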